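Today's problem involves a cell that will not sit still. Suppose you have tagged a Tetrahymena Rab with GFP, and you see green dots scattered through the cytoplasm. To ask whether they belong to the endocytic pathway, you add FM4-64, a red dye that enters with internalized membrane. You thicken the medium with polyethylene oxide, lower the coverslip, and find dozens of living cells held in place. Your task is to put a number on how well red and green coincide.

Most of you would start photographing every cell that looks well and stays put. But while you work, some cells develop what appear to be multivesicular phagosomes, perhaps from stress. These take up the red dye, and they grow more frequent with time on the slide, notably in this polymer.

Consider what that does. Your score is red intensity in pixels passing both thresholds, divided by all red intensity passing the red threshold. Put a third of the dye in bodies without GFP, and you lose a third of your score. If the bodies glow green, the score may rise instead. These are predictions, as we have only qualitative descriptions.

So turn off the green display and focus through the cell in red. Look for phagosome-sized compartments with little vesicles inside, distinguishing them from everyday food vacuoles and the normal posterior clumps of endosomes. Capture and measure only cells with few or none, using a rule chosen beforehand. Change slides often, count your rejections, and test for drift by graphing overlap against time since mounting.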